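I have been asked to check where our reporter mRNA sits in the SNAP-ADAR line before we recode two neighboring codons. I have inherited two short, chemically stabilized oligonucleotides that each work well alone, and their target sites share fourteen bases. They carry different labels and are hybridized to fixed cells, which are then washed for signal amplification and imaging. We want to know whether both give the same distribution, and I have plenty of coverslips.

The usual plan is to keep overlapping oligonucleotides apart, which can waste effort when their effect outlasts their binding. Short SNAP-ADAR guides in living cells appear to edit and leave, so I would start by mixing those.

Mine, however, are probes on fixed cells. Each gives a signal only if it stays bound through the washes, and both cannot pair with the same fourteen bases at once. Competition is a real concern here. I will hybridize them on separate coverslips, process those in parallel, and compare the distributions.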